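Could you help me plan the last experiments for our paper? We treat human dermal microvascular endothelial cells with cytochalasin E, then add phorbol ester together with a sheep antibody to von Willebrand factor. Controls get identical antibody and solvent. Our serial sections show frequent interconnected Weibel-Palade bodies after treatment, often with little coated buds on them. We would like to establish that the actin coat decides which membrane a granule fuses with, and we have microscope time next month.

The usual approach is to compare drug with solvent under identical labelling, but that credits the drug with any joint effect of drug and antibody. Cytochalasin alone leaves granules open for minutes without making cumulative fusion more common. Adding antibody produces the big increase, probably by trapping cargo and stalling clathrin-mediated retrieval.

Your priority is to repeat both conditions with and without the sheep antibody. Gold-label external von Willebrand factor after fixation, without permeabilisation, and score the proportion of fused granules touching another. Drug minus solvent without antibody is the effect you can claim. Any extra difference with antibody is the interaction, which points to blocked release and does not show that actin chooses partners.

Next, count granules bearing connected clathrin-coated buds, ignoring uncoated tubules. Extra buds may mean slow scission. Test retrieval using 25 µM Dynasore 15 minutes before stimulation and, separately, AP-2 depletion, confirming that transferrin uptake is blocked. Both should increase cumulative fusion. Compare fractions, because AP-2 depletion raises granule numbers.

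Finally, check fusion order by antibody-free live imaging of fluorescent cargo, expecting lower estimates because emptied granules disappear.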